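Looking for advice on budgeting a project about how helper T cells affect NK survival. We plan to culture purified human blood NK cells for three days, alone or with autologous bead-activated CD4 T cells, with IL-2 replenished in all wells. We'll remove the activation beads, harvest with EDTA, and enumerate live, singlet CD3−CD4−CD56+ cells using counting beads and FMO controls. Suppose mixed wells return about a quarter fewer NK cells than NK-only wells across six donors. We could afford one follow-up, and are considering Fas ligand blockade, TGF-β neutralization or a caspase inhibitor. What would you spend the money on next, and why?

The natural reading is that activated helpers kill NK cells or deprive them of support, which would favor Fas ligand blockade. However, all three proposed treatments assume that the missing cells are really gone, so it matters whether they could be alive and uncounted.

Counting beads remove simple dilution by proliferating T cells as an explanation. EDTA should release most adherent cells and integrin-dependent conjugates, limiting losses at harvest and at the singlet gate. Replenishing IL-2 makes a real loss through cytokine competition less likely too.

The CD4 exclusion is harder to dismiss. Human NK cells can express CD4 after activation, and they can acquire membrane proteins from cells they contact. Three days beside activated CD4 T cells favors both routes specifically in the mixed wells. A modest rise in CD4 staining could move a quarter of living NK cells outside the gate, and would do so reproducibly across donors. FMO controls would not flag the error, since the antibody signal would be real. Death remains possible, but this gating risk is substantial enough that an inhibitor experiment could be uninterpretable.

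The existing files offer a free first look. Regate live CD3-negative, CD56-positive singlets without excluding CD4, and see whether absolute counts recover. Transferred CD3 could hide cells in the same way, so incomplete recovery would not settle the matter.

The money is best spent on repeating the coculture with NK cells labeled with a stable tracking dye before mixing, counting live labeled cells regardless of CD3 or CD4 staining. Dye dilution would also reveal whether they simply divided less. Fas ligand blockade becomes worth funding only if the deficit persists and reduced division does not explain it.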